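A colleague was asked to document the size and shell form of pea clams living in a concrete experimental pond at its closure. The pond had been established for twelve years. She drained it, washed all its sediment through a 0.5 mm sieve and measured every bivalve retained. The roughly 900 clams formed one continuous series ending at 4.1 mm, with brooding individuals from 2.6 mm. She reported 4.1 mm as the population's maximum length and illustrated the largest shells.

Her approach is sound. A large collection of small, reproducing bivalves can give a false maximum when it comes from gear that skims the surface or covers little area. Growth may continue after maturity, and bigger individuals might be buried out of reach, or be too scarce or clustered to be caught. In that situation, one would seek deep, voluminous samples or qualify the description.

Here, all the sediment in a concrete pond went through the sieve. There was no deeper layer and no unvisited patch, and even a single large clam would have been retained. She also measured every bivalve, so no large shells were set aside under another name. The report can be finished in the ordinary way.

1. State the pond area, sediment thickness, mesh and collection date, and say that the entire deposit was processed.

2. Present the length distribution. Note that the mesh may lose the very smallest young, which has no bearing on the upper end.

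3. Give the characters used to identify the clams, and deposit vouchers spanning the size range.

4. Plot relative height and inflation against length, as for any shell description, and label each illustration with the specimen's length. The largest shells are the right ones to represent the largest form in this pond.

5. Report size and reproduction as two observations: "Maximum shell length in the pond at closure was 4.1 mm. Brooding individuals measured 2.6 mm or more."

There is no reason to calculate an upper density for undetected large clams, because that calculation concerns ground left unsampled. Nor does she need further collecting or a warning that larger animals may have escaped. Her question concerned this population at closure, and her census answers it. I recommend accepting the maximum as reported.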